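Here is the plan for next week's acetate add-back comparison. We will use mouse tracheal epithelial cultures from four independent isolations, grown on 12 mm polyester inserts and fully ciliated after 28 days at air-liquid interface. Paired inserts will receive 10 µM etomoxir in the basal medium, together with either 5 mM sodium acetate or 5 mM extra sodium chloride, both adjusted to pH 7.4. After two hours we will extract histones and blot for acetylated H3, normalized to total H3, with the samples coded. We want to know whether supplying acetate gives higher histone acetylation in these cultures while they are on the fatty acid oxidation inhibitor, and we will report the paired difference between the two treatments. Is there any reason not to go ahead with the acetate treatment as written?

Histone acetylation reflects the balance between acetyl-CoA-dependent addition and removal by deacetylases. Etomoxir restricts mitochondrial entry of long-chain fatty acids, whereas acetate is converted to acetyl-CoA by ACSS2 in the cytosol and nucleus. The inhibitor therefore does not block the route being supplied.

Dose and delivery raise little concern. Acetate at 5 mM is well above normal plasma levels, and the basal medium reaches the cells through the porous insert. Saturation of uptake or activation would cap the response without reversing it. Two hours is also reasonable, because many histone acetyl groups turn over within minutes to an hour or two, while cell composition will barely change.

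Acetate could conceivably lower acetylation. As a weak acid it can acidify the cytoplasm, which favors deacetylation, but at pH 7.4 very little is protonated, and the cells should regulate away this modest load. Its activation also consumes ATP, but oxidation of acetate returns considerably more. That would be less reassuring if respiration were impaired, but complex I inhibition by etomoxir is chiefly a problem at concentrations well above 10 µM, as is substantial coenzyme A sequestration.

The sodium chloride arm matches the added sodium and, closely, the osmolarity. Matched pH, pairing within isolations, normalization to total H3 and sample coding cover the other likely sources of a spurious difference.

Glucose might sustain acetyl-CoA despite etomoxir, leaving little deficit to restore, and acetate might raise acetylation even without the inhibitor. Those possibilities would matter to a claim that acetate reverses an etomoxir-induced loss. The stated question, however, is only whether acetate gives higher acetylation while the inhibitor is present, and these two arms measure exactly that.

There is no reason to change the acetate treatment, so go ahead as written. Confidence in the design is high. The expected result is a modest increase in acetylated H3 with acetate, although it is less certain that four pairs will resolve a small effect on a blot.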